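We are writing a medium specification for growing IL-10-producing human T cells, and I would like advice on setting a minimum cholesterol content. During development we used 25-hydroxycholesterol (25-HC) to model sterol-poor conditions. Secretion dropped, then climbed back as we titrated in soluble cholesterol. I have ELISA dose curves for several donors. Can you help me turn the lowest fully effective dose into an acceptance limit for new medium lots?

A limit read straight from those curves could mistake the dose that counteracts 25-HC for the amount your cells need as a nutrient. Soluble cholesterol can lift the oxysterol's repression of SREBP-2 targets, so your recovered cultures may have been making their own sterols and intermediates again. You might then reject perfectly good lots.

First, and most importantly, find out whether repression persists at your chosen dose. Split each donor's cells among vehicle, 25-HC, cholesterol, and 25-HC plus cholesterol, using your production medium and timing. Measure IL-10, and quantify LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR. For every gene, take ΔCt as target Ct minus reference Ct, and divide 2^(−ΔCt) by the corresponding vehicle result for that donor.

Second, examine the combined treatment. Low transcripts with normal secretion make a bypass likely, and a cholesterol requirement is worth pursuing. If both return, the curve could reflect supply, resumed synthesis or neutralisation of the oxysterol, and it cannot set your limit.

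Third, ask whether the cells need their own pathway running. Test a range of atorvastatin doses around 5 µM, each with and without 250 µM mevalonate. Suppression that mevalonate relieves supports that need.

Fourth, check the branches by trying prenyltransferase inhibitors in place of statin, and by adding farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol to statin cultures. Expect little effect on IL-10, but confirm this in your process.

Fifth, measure cholesterol in the cells before calling the 25-HC cultures sterol-poor. Bear in mind that a total can hide changes in individual membranes, and that synthesis rates require isotope tracing.

Finally, derive any limit from cultures without 25-HC, by titrating cholesterol into lipid-poor medium. Delipidated serum can lower IL-10, but it lacks many lipids besides cholesterol. Repeat the four-way comparison whenever formulation or culture length changes, because the transcript recovery is unexplained and may not carry over.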